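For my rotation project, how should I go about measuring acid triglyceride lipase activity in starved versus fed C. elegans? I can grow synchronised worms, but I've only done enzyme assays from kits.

I'd use 4-methylumbelliferyl oleate, which is nearly as easy as a kit. Split synchronised young adults into fed and six-hour starved groups, about 3,000 each, on three separate days. Wash off bacteria, sonicate on ice in assay buffer, spin briefly and measure protein by BCA.

In black plates, combine 2 to 10 µg protein with 100 µM substrate in 100 mM sodium acetate, pH 4.5, containing 0.1% Triton X-100. Incubate for 30 minutes at 25 °C, add excess Tris at pH 8 and read promptly at 360/450 nm against 4-methylumbelliferone standards.

Include boiled lysate blanks and check linearity with time and protein first. Report activity per worm as well as per mg, since starvation lowers protein content. Other esterases also cleave this substrate, so confirm key differences with labelled triolein.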